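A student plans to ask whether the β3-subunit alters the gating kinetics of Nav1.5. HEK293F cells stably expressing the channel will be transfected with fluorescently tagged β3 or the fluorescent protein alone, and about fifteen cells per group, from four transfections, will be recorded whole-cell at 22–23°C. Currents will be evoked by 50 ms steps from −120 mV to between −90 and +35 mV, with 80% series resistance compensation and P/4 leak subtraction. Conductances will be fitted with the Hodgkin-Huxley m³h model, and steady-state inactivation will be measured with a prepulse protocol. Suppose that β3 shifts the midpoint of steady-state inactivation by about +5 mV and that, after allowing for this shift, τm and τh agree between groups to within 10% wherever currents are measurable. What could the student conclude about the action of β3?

A 5 mV shift is small enough to compare with clamp error. Assuming roughly 4 MΩ series resistance, 80% compensation leaves 0.8 MΩ, so a 2–5 nA current produces a 2–4 mV error. Only the difference between groups matters, however, and little current flows during the prepulses that set availability. With a 15 pF cell, the clamp settles in roughly 12 µs, well ahead of activation at a few hundred microseconds.

A single τh could also hide a change in a slower inactivation component. Fast decay takes roughly a millisecond at depolarised voltages, while the slower component takes several to ten milliseconds and usually carries a small minority of the current. A change large enough to reshape the decay should alter τh or leave visible residuals within 50 ms. True slow inactivation, taking seconds, lies outside this measurement and does not undermine it.

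The student can conclude that β3 shifts steady-state inactivation by about +5 mV, leaving more channels available at potentials near the midpoint, without detectably changing activation or fast inactivation kinetics beyond that voltage offset. This is consistent with β3 altering the voltage sensed by the gating machinery, although it does not establish an electrostatic mechanism or address recovery from inactivation.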